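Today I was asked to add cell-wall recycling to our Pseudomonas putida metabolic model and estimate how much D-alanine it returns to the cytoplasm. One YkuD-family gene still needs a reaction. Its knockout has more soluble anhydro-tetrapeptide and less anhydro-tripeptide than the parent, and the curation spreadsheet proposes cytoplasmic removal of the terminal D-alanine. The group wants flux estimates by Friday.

My estimate depends on which side of the membrane releases that alanine. Turnover fragments mirror their source wall, so a missing periplasmic L,D-transpeptidase explains these peaks as readily as a missing cytoplasmic carboxypeptidase.

I will check the raw files for UDP-MurNAc-tetrapeptide, whose buildup would support failed cytoplasmic trimming. I will request sacculus profiles, where lost 3-3 links would support transpeptidation, and ampG deletions in both strains, where a difference persisting without import would argue against the cytoplasm. These signatures may vary between species, so until they agree I will model both assignments.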